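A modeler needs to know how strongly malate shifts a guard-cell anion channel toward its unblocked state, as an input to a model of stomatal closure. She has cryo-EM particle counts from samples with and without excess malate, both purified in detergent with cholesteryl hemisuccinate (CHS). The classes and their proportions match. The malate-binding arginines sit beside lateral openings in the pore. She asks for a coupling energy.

Start with what sets the counts. If f is the unblocked fraction at equilibrium, then ΔG = −RT ln[f/(1 − f)]. Equal fractions therefore seem to imply zero coupling.

However, malate shifts populations only by binding. For one site with a competitor, its occupancy is

θ = (M/Km)/(1 + M/Km + C/Kc),

where M and C are local malate and competitor concentrations, and Km and Kc are their dissociation constants.

CHS can be that competitor, with its sterol in a lateral opening and its succinate on the arginines. Micelles concentrate it, so C/Kc can dominate despite excess malate. Then θ stays small in both samples, and the counts match whatever the true coupling is.

The remedy follows by setting C to zero:

1. Repurify without CHS from solubilization onward, changing nothing else.
2. Image with and without malate.
3. Classify both datasets equally on the pore and openings, without symmetry, separating lipid-plugged from unplugged particles.
4. Calculate ΔG with malate minus ΔG without it.

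Particle fractions give only rough energies, and unplugged need not mean conducting. The competition itself is inferred from one channel, so check the parameter against patch clamp.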